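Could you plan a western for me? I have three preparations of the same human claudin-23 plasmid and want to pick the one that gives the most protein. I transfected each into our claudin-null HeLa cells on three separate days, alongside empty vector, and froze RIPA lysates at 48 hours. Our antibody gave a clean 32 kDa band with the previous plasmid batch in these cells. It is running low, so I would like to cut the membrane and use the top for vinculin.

Cutting the membrane is fine. Band position becomes uncertain when you move to a native claudin in epithelial cells, where assemblies can survive SDS and run far above the transfected protein. That calls for whole lanes and knockdowns. Your samples are claudin-null HeLa cells expressing one introduced claudin, the same system in which you already see the monomer, so an ordinary blot will answer your question.

1. Thaw the lysates on ice and measure their protein concentrations with a BCA assay.
2. Prepare equal amounts, starting at about 15 micrograms per lane. Keep the reduction and heating conditions that worked with the previous batch.
3. Run a 12% gel with a prestained ladder. Keep all four samples from each transfection day on the same gel, and include a twofold dilution series of one expressing lysate to check linearity.
4. Transfer as usual, then stain with Ponceau S to check for bubbles and uneven transfer.
5. Cut near the 70 kDa marker and block both pieces. Probe the bottom for claudin-23 and the top for vinculin, which runs at roughly 120 kDa.
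6. Wash, apply the appropriate secondary antibodies, wash again and image without saturating the bands.
7. Confirm that the 32 kDa band appears in the claudin-23 lanes and is missing from the empty vector lanes. This establishes its identity in your samples.
8. Subtract local background and divide each claudin signal by its vinculin signal. Express each ratio relative to the mean of the three preparations for that day, then average across days.

Choose the preparation that is consistently highest. If the ranking changes from day to day, transfection variability probably outweighs any difference between them, and you can use whichever is most plentiful.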